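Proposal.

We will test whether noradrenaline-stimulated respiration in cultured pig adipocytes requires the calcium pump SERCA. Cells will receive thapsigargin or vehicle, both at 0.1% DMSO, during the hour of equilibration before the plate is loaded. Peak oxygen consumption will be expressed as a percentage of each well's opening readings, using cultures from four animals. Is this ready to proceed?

Review. Solvent effects would be the usual objection, but DMSO is matched between groups.

My concern is that the denominator is collected after treatment. Anything that enlarges a denominator depresses the score. Bubbles in surfactant droplets do this in leaf-wetting tests, where spread relative to initial diameter can fall even as coverage improves.

Your opening readings could be similarly inflated. Thapsigargin can raise resting respiration in UCP1-knockout mouse brown adipocytes without altering their peak. Whether pig cells follow suit needs checking, but if so, your lower percentage would falsely implicate SERCA.

Please load untreated cells and record a baseline, inject drug or vehicle, follow it for an hour, and then stimulate. Show the absolute traces, and conclude dependence only if peak minus pre-drug baseline is reduced at a nontoxic dose.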